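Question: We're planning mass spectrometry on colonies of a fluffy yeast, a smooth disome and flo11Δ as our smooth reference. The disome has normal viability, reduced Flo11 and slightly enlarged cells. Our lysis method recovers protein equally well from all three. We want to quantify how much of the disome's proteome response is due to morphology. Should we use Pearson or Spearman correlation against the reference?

Answer: Unequal extraction from sticky colonies is the obvious worry, but your recovery is matched.

Either statistic assumes that your reference isolates one trait. Disabling a component often disables more than intended, and the chosen trait inherits the whole effect. For instance, an alanine meant only to block phosphorylation of phospholipase D1 reportedly inactivates the enzyme altogether, for unknown reasons, making the modification look more important than it is.

At the RNA level, flo11Δ disturbs many genes, including its upstream regulators, probably via feedback. I'd suspect that proteins follow, so your Flo11-poor disome could match it for reasons unrelated to shape, inflating your estimate.

Smoothness alone can leave expression almost untouched, so neither coefficient answers your question. Include two independent cis3Δ isolates, after confirming that they're smooth and keep most FLO11 expression. Plot each deletion's log2 fold changes against the disome's, and compare sizes among the strongest responders, because overall correlations can look alike despite very different magnitudes. Count as candidate morphology effects only proteins that shift comparably in every smooth strain.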